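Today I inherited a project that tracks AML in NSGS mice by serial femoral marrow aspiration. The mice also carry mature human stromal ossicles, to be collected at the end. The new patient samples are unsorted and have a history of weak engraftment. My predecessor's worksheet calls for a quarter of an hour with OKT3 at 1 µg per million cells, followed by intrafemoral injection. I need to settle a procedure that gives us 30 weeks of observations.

Most people would keep the femoral injection, reasoning that scarce cells shouldn't have to find their way to marrow. But bone poses the same risk as an ossicle. T cells delivered locally can outlast this OKT3 treatment, and graft-versus-host disease could end my series before the leukemia emerges.

I'll use the tail vein, since circulating blasts settle in ossicles well without irradiation. I'll keep 1 µg per million cells for 15–30 minutes, omit washing, and inject 0.4–1.0 million per mouse. Alongside welfare checks, I'll measure human CD3 separately from CD33, CD34 and CD14 in monthly blood. Empty aspirates won't prove failure, so I'll examine every ossicle at harvest.

If we must seed the femur, I'll deplete T cells physically. About 6 µg OKT3 per million cells is another option for bone, though I'd pilot it.

The evidence is modest, and labs have had conflicting experiences. I'll check the intravenous plan with a weak sample first, because an aggressive leukemia might keep the T cells down itself.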